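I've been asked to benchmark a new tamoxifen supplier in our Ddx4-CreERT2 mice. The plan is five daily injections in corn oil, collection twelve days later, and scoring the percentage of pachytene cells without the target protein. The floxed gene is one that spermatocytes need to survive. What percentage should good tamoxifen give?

I'd be counting successes long after making them, and any that get cleared meanwhile will go uncredited. Anaplasma titres suffer this way: the compartments that mark infections start emptying before a next-day count, lowering the total.

Here, successful deletion kills the cell I want to score. Survivors will be enriched for those that escaped, so I expect a low percentage even from excellent tamoxifen. I might reject a good supplier.

The protein can go within days, without division, and negative cells can peak and die unreplaced soon afterwards. I'll first sample days 0, 2, 4 and 6 after dosing with our trusted stock, recording staining and cells per tubule. Then I'll compare suppliers on the earliest day with mostly negative cells and near-control counts.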